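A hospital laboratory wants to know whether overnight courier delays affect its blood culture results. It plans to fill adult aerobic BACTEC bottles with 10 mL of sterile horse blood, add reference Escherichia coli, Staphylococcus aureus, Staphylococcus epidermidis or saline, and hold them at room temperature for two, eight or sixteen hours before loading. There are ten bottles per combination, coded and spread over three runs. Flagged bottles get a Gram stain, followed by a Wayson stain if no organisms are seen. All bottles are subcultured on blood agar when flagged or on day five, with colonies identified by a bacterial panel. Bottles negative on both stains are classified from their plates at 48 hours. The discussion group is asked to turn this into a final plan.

BACTEC detects rising carbon dioxide, so it depends on organisms still growing when the bottle is loaded. A culture that has already reached its plateau might never flag. That risk seems small after sixteen hours at room temperature, provided the starting numbers resemble those in a patient's blood. The inoculum is not stated, however, and a heavy one could give the E. coli a misleading head start while hiding any loss of viability. Subculturing every bottle will expose growth that the instrument misses.

Bottles that flag but show nothing on either stain might seem a weak point. In patients, such a signal can come from abundant white cells or an organism that will not grow on routine agar, so a blank plate is ambiguous. Here the contents are known, and all three species grow readily on blood agar within 48 hours and are covered by a bacterial panel. Classification from the plates is therefore sound, and further stains or media would add little. Stray skin staphylococci could be mistaken for the inoculated S. epidermidis, but the saline bottles should reveal any substantial contamination.

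Horse blood lacks a patient's antibiotics and much of the killing activity of fresh human blood, although it supplies a realistic volume and is the same at every delay. Ten bottles per combination should show shifts in detection time and gross failures, but not occasional misses. These are also hardy species, so good recovery would say little about pneumococci or other fragile organisms.

The study should go ahead with its 120 coded bottles over three runs, with the stains and subcultures unchanged and the inoculum set at roughly 10 to 100 colony-forming units per bottle, confirmed by plate count in each run. Recovery and time to detection can then be compared with the two-hour group and reported for these three species.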